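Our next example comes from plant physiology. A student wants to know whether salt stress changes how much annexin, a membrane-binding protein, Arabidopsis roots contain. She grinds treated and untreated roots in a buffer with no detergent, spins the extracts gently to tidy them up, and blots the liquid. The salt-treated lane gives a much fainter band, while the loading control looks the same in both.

A band like hers comes from whatever the centrifuge left floating. Membrane pieces can sink even at low speed, taking annexin along, so a treatment that increases sinking can imitate loss despite a steady loading control. She should boil ground roots in SDS buffer and blot them uncleared to compare totals. She should also resuspend each pellet to its supernatant's volume, load equal volumes, and calculate pellet signal divided by pellet plus supernatant. If that share rises while the total holds, the annexin has redistributed. Only a reduced total shows that the roots contain less.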